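A medium can contain an obvious food and still fall short of what cells need. The resulting behaviour is easily mistaken for a property of the cells.

Consider human fibroblasts given labelled galactose to trace lipid synthesis. Cutting their glucose ought to strengthen the labelling, yet reportedly weakens it. They probably need glucose for energy and building materials, so capable cells look like poor producers.

Consider also the yeast Pichia, secreting protein in diluted salts. Although it receives carbon, and ammonia for pH control, its product can abruptly be digested. Dilution shrinks the ammonium reserve, and nitrogen starvation possibly releases proteases. In each case, what is supplied distracts from what is missing.

**Exercise**

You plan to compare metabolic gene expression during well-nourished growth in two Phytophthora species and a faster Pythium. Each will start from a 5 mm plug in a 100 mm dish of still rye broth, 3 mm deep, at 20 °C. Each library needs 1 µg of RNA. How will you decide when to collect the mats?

**Solution**

These organisms draw at different rates on a meal served only once, and its scarcest component can vanish while others remain plentiful. Leftover sugar is as misleading here as the yeast's carbon feed, and free amino acids correspond to its small ammonium reserve. In this broth, half can disappear by 20% coverage and nearly all by 80%, yet biomass continues to rise. Large mats would therefore reveal each species' response to shortage, which you would report as normal metabolism.

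The fibroblasts and yeast call for better recipes. Here you can keep the recipe and define harvest by measured amino acids. For each species, sample broth between 10% and 80% coverage, remove hyphae and protein, and divide the amino acid concentration by that of uninoculated broth. Choose a stage retaining about half or more, trying 45 mm mats first. Pool mats if RNA is scarce, and confirm from every dish's broth that the species were collected at similar concentrations.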